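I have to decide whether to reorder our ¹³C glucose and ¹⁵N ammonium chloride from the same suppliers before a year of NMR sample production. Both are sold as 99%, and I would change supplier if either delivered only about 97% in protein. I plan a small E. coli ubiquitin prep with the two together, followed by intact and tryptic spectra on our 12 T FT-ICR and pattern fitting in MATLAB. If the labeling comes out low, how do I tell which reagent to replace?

A shortfall in ¹³C and a shortfall in ¹⁵N can produce the same envelope shape, and what separates them is a slight difference in centroid mass. One swap between the labels is worth only 0.0063 Da, about 3 ppm in a 2,000 Da peptide. Your purchasing decision rests on shifts of that order or smaller.

The software can be wrong by more than that. When MATLAB's isotopicdist is edited for almost total enrichment, its peaks can land over 5 ppm away for peptides and over 15 ppm away for intact protein, whereas a well-calibrated 12 T instrument measures labeled ubiquitin within 1 ppm. If you loosen the matching to accommodate the gap, an incorrect pair may fit best, and you could drop the wrong supplier.

Here is the order I would work in.

1. For each species, work out the all-heavy mass by hand, starting from the unlabeled monoisotopic value and adding 1.0033548 Da for each C and 0.9970349 Da for each N. See whether the lightest peak of a 100% simulation falls there.
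2. At your expected enrichment, compare the simulation's centroids with js-emass output.
3. Stay with MATLAB only if both tests pass comfortably inside 1 ppm. Failing that, change to js-emass and verify the all-heavy mass again. The js-emass fit works for your type of sample and instrument.
4. Bring the calibration within 1 ppm and use that as your matching limit. Even 2 ppm leaves too many candidate pairs.
5. Try every carbon and nitrogen combination from, say, 95% to 100%, at intervals of 0.1 percentage point, and select the least root-mean-square intensity error.
6. Base the verdict on the intact protein and the larger, stronger peptides, disregarding fits that run to the grid's limit. If no one pair describes the data, the labeling may be uneven, so record a range and repeat the prep before judging a supplier.

With a clear minimum, reorder any reagent whose element fits near 99%. If one fits near 97% and your medium has no unlabeled source of that element, replace that reagent.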